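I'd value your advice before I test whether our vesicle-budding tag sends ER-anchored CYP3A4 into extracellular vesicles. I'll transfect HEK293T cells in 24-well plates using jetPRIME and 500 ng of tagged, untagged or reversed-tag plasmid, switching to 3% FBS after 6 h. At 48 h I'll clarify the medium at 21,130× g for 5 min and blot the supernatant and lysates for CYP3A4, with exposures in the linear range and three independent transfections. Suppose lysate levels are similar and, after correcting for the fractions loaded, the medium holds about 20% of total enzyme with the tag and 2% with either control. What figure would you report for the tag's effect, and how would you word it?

I start with what the blot sees, which is any CYP3A4 left in the supernatant, whatever carries it. Since the enzyme is membrane-anchored, the main alternative to budded vesicles is ER fragments from broken cells. Five minutes at 21,130× g removes cells and large debris, but small microsomes could remain.

If the tag did nothing, though, I would expect about 2% in all three conditions, because they share the transfection, serum reduction and spin, and express similar amounts of enzyme. Ordinary debris is therefore already contained within that 2%. To explain the extra 18 points, the tag itself would have to destroy roughly a fifth of the expressing cells, and considerably more given that much of their ER would pellet. I would expect that to show as obvious cell loss. Similar lysate levels don't exclude some toxicity, but nothing here suggests damage on that scale, and an LDH measurement on the same medium would check it cheaply.

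I also wonder about large vesicles lost in the spin, but that would make the released fraction conservative.

I would report a roughly tenfold increase, from 2% to 20%, or 18 percentage points, with the spread across transfections. My wording would be: "The tag increased the fraction of CYP3A4 recovered in clarified medium at 48 h about tenfold over untagged and reversed-tag controls (20% versus 2%), at similar cellular levels, consistent with export in extracellular vesicles." I would reserve calling that entire 20% vesicle-associated until it had been fractionated by size exclusion or flotation.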